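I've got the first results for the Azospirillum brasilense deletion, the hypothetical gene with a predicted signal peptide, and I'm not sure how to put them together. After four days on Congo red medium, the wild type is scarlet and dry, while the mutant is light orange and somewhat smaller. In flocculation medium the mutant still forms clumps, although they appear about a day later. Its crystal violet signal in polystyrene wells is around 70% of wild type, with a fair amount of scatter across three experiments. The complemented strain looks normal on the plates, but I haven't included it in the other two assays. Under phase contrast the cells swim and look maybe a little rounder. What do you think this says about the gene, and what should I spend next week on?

My best guess is that the gene affects the cell envelope or surface polysaccharide, without being essential for aggregation. Delayed flocculation fits, but the crystal violet result is only suggestive. The catch is that slower growth could explain all three assays, as well as the smaller colonies. Congo red itself can also inhibit envelope mutants, so yours might be small and pale despite normal EPS. Complementation would rescue that too.

I'd therefore start next week with growth curves of wild type, mutant and complement, using three independent cultures in the base medium of your plates. Check viable counts at a couple of points, since clumping distorts OD. The same day, plate tenfold dilutions with and without Congo red and follow them for seven days. If the dye reduces colony number or size more in the mutant than in wild type, it is dye sensitive. If the mutant grows slowly on both and eventually turns scarlet, you may mainly be seeing a delay. Normal growth on dye with persistently orange colonies argues for a surface change. Cross-check EPS on separate calcofluor white and trypan blue plates, starting at 50 and 20 µg/mL respectively, and confirm comparable growth.

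Alongside, repeat flocculation with all three strains, measuring at 24, 48 and 72 hours by comparing OD after settling with OD after dispersal. Add an empty vector control if you complemented with a plasmid. Photograph exponential cells and measure about 100 per strain, because Azospirillum normally rounds up with age and stress.

Leave crystal violet for now. If growth is normal, go next to EPS quantification and an LPS gel. If the rounding holds up or the mutant is dye sensitive, test SDS, EDTA and vancomycin sensitivity for an envelope defect.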